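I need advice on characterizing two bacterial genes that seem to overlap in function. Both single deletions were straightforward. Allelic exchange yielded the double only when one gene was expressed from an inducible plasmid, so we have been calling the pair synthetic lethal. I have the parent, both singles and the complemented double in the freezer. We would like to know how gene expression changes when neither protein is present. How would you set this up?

Treat lethality as an open question. Needing a gene during construction does not show that the completed mutant needs it, since skewed recombination or a small fitness cost can keep viable cells from turning up after counterselection. Simply leaving out inducer gives an ambiguous sample: promoter leak can mask the phenotype, and the antibiotic and plasmid load can enlarge or reduce it.

First, try to remove the plasmid. Keep your frozen stock as the reference, and propagate several independent lines in rich broth with neither antibiotic nor inducer. A thousandfold dilution each day gives about ten generations. Continue for several days, alongside a control strain bearing the same plasmid. Spread each passage for colonies, replicate them onto selective and nonselective agar, and retain the earliest that fail on the antibiotic.

Second, establish what you have made. PCR should show both deletion junctions, no plasmid, and no product from inside the supplied gene. Then compare whole genomes from before construction, before curing and after curing. Consistency among cured clones is insufficient, because each inherits whatever arose during construction.

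Third, investigate any unplanned mutation. Put the intact gene back into the cured strain and show that it is expressed. If growth suffers, suppression is likely. If growth holds, a loss-of-function suppressor is less likely, though a contribution is not excluded. Disrupt the same gene by itself in the parent to see whether it produces your expression changes, and publish the full genotype.

Fourth, measure expression and growth in the verified null, the parent and the two singles. None should carry a plasmid or receive antibiotic or inducer.

Use depletion only if the double keeps a plasmid the control easily loses, or if the cured cells are very unhealthy or need suppressors. In that event, assay the leftover protein and describe the cells accordingly as depleted. The evidence behind this plan is slim, and it cannot predict your outcome, but a week or so of passaging tests it directly.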